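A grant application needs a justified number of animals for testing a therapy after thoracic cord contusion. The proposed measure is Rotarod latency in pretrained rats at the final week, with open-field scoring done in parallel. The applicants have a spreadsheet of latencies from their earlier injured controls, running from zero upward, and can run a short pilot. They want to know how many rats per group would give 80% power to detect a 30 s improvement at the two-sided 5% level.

Most people would put the spreadsheet's variance V and the target difference d into n ≈ 16V/d². But those zeros may mix rats that could not stay on with rats that never tried.

Let a fraction p refuse, independently of ability and treatment, and let attempted latencies have mean m and standard deviation s. Recorded values then have mean (1 − p)m and mean square (1 − p)(s² + m²). Hence V = (1 − p)s² + p(1 − p)m², and the observable difference is only (1 − p)d.

Scoring refusals as zero therefore requires n ≈ 16V/[(1 − p)d]², with V averaged across groups. Recording them separately requires enrolling about 16s²/[(1 − p)d²]. For hypothetical means of 100 and 130 s, s = 30 s and p = 0.4, that is roughly 190 versus 27 rats per group.

Deleting the old zeros cannot supply m and s, because it removes truly incapable rats too. Run the pilot with rules fixed in advance:

1. Count forepaw grasping with effort to stay on as an attempt. This requires unimpaired forelimbs.
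2. Have a blinded tester film trials and note the attempt before the time.
3. Keep every attempted latency, with 0 s for inability.
4. After a non-attempt, check pain, health and cage-lid grip, and offer two rested retries. Persistent refusal gets no latency.
5. Record grasp, stepping, outcome, retries, latency, weight and open-field score. Have a second blinded rater verify the coding, especially zeros from rats with weight-supported steps.
6. Estimate m and s from session averages of attempts, and p from the fraction of rats with none. Rates may differ between laboratories, but could reach a third to a half.
7. Calculate both sample sizes. Commit to reporting refusals by group and week, and whether scoring them as zero changes the conclusion.

The smaller number is optimistic if refusal reflects impairment. The criterion is also unvalidated and has not been shown to expose treatment effects, so power the application on open-field scores unless participation proves good.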